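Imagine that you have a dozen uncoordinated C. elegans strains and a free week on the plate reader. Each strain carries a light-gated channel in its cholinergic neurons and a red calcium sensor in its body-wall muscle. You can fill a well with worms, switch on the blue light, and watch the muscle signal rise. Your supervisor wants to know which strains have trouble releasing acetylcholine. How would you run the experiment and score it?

You will be tempted to rank the strains by how high the signal climbs. But unc-17(e113), with a severe vesicle-loading defect, reaches a normal peak in this assay. So does the priming mutant unc-13(e1091). What gives them away is that their signals fade sooner. Extra muscle excitability, or residual release accumulating under continuous light, might explain the preserved height.

So record long enough to see the fade. Use cholinergic ChR2(C128S) and muscle RCaMP, with about 1,000 animals per well. Keep the 590 nm imaging light on, and give 120 seconds of blue light at 1.4 mW/mm². Subtract the baseline and the fluorescence offset that the blue light adds. Write down the raw peak, then divide each trace by its own peak: N(t) = ΔF(t)/ΔF(peak).

Before you touch your dozen strains, run unc-17(e113) next to two wild-type pools, in three replicates, at the standard intensity and at a dimmer one. Expect its normalised curve to drop below wild type after roughly 20 to 25 seconds. If the peaks match and that drop repeats, you have shown that peak scoring misses the defect. If the peaks separate only in dim light, the stronger stimulus may have been hiding it. If the decline stays inside the wild-type scatter, you cannot score that strain by it.

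Do you want one number? Once the curves separate, first try the mean of N(t) from 90 to 120 seconds, and validate it on fresh controls.

Keep those raw peaks, because receptor and synaptotagmin defects do weaken the response. Remember too that an early fade does not name the faulty step, since recycling mutants can show it, and that the priming mutant unc-18(e234) has no early fade.

Now run your twelve for the full two minutes, flag a difference on either measure, and list the rest as unresolved.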